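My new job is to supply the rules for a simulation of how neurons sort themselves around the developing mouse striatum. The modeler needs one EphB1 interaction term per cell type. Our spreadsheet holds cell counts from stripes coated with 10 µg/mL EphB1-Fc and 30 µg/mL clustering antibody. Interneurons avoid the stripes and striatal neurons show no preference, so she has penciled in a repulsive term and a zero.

I should get counts at 50 µg/mL EphB1-Fc with 80 µg/mL antibody before approving that zero. A dose that repels interneurons can be too low to stop striatal neurons, so the model could omit a real sorting mechanism. I will run both doses together with matched Fc controls and compare densities on and off the stripes for each cell type. Cue-specific accumulation would rule out zero, and filming would show whether a stopping term fits. Two doses cannot locate the threshold, so I will mark that as unknown.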